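A tetramer is a four-armed probe that picks out T cells by gripping their receptors. In tumors, after vaccination against one of the body's own proteins, it can find fewer cells than actually respond to that protein, probably because impaired cells offer too poor a grip. Use that shrunken count as a denominator, and the population looks more capable than it is.

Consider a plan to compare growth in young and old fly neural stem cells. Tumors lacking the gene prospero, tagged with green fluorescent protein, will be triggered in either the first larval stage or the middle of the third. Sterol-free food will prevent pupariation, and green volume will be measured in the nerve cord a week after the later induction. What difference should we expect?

One detection method is serving two groups in different physiological states. If it works less well in one, a difference in visibility gets added to any difference in number. Early tumors generally keep growing, whereas late ones slow down, making them the counterpart of the overlooked T cells. Expect late tumors to be smaller, and expect fluorescence to exaggerate the gap.

Within about a week, late-induced cells appear dormant, and many lose their green label while retaining the stem cell protein Miranda. A stalled tumor can therefore seem to be vanishing. Locate tumors as clusters of surplus Miranda-stained cells and count every member. Work out the green fraction separately for each group, since no single correction fits both.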